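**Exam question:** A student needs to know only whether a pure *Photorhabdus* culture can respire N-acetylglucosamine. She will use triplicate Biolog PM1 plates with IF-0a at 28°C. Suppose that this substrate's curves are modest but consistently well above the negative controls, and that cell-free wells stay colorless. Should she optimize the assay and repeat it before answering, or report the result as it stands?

**Model answer:** A general-purpose medium underlies all the readings, and if it restrains the organism, real abilities can go undetected. IF-0a is reported to do this to *Photorhabdus*, whose tested strains also cannot use inorganic nitrogen. Her signals may well be weakened.

For that to change her answer, however, a usable substrate would have to be scored as negative. Hers is positive, against controls in the same fluid, and the color depends on cells. Relieving any inhibition could not undo the evidence that they respire it.

She should take the second course. She should present the replicate curves with their controls and report that the strain respires N-acetylglucosamine. That yes-or-no question requires no new fluid and no repeat.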